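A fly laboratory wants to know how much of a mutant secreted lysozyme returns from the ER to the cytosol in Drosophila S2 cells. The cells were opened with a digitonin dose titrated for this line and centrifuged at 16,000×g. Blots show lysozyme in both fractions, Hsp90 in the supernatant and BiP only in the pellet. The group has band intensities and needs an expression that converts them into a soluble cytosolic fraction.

Centrifuge the supernatant again, at 100,000×g for 30 minutes at 4°C. The reason follows from where the signal originates.

Let F be extracted free lysozyme, V be lysozyme in small vesicles and membrane fragments, and P be the first pellet, all in equal cell equivalents. The first spin removes bulk ER but leaves V suspended, so the apparent fraction is (F + V) / (F + V + P). This is an upper bound on the free share extracted. BiP cannot establish that V is zero, because it largely stays out of transport vesicles.

The second spin pellets V, giving:

Soluble cytosolic fraction = F / (F + V + P) = final supernatant / (final supernatant + both pellets).

Verify that the final supernatant retains Hsp90 and lacks a vesicle marker such as fly ERGIC-53. Digest aliquots of both supernatants with trypsin, starting at 0.3 mg/ml for an hour at 4°C. Free protein disappears, whereas enclosed protein requires added detergent.

V can be minor or the whole signal. The evidence is qualitative and from one human line, so measure it here. The formula excludes sedimenting cytosolic aggregates.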